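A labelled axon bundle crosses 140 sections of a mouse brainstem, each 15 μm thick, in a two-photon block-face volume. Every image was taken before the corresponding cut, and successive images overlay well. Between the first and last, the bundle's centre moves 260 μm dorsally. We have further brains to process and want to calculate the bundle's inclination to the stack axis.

Each image records true position plus a plane offset d. Tiny slips, mainly along one axis, can accumulate to a few hundred microns, so measured travel is Δy = Δy_true + Δd. Tissue alone cannot separate these terms.

For a sphere's cross-sectional centres, Δy_true = 0. Therefore, embed 90 μm fluorescent beads, which span several sections, around the next brain. Each matched bead gives y_i − y_j ≈ d_i − d_j. Solve these equations jointly by inverse-variance least squares, fixing one offset at zero. The inclination is arctan[(Δy − Δd)/Δz].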